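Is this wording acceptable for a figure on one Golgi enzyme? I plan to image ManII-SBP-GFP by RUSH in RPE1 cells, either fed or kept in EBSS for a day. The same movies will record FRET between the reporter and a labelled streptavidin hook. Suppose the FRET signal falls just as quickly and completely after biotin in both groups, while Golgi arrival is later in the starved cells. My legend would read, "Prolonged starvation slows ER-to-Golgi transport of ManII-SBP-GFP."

Yes, that result would support your legend.

People get into trouble when they take this reporter's delay after a day of starvation to mean that ER export is slow in general. In RPE1 cells at that stage, SLF-released ss-DsRed and endogenous ERGIC-53 have recovered to about fed rates. Arrival time alone also leaves it open whether the RUSH cargo travels slowly or is just released late.

You are measuring release directly. The loss of FRET reports the cargo coming off its hook, and in the outcome you describe it is unchanged, so the extra time comes after release. Your sentence is also about that one reporter, and it stays true however other proteins behave. RUSH is sufficient for such a claim, with no need for a second release system or an endogenous cargo.

Use the same biotin dose and imaging settings for both groups, and compare arrival half-times across independent experiments as usual. Put the release curves next to the Golgi curves in the figure, and keep the legend as written.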